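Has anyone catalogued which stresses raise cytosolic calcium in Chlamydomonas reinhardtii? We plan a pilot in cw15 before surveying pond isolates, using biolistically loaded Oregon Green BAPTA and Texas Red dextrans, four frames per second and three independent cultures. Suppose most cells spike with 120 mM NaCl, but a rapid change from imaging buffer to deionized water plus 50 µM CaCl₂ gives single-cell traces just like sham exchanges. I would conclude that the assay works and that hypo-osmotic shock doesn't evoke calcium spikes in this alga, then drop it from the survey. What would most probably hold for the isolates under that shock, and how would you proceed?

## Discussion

Salt and acid shock are known to raise calcium in Chlamydomonas, but no catalogue can safely be assumed to cover pond isolates. The salt response would show that loading and detection work. Four frames per second should catch spikes lasting a second or more, and single-cell traces avoid averaging away unsynchronized events. The negative result would thus be credible for cw15 under these conditions.

The two stimuli are unequal, though. Adding 120 mM NaCl imposes about 240 mOsm, enough to reverse water flow across the membrane. If the imaging buffer is a typical dilute one, replacing it with water removes only a few tens of mOsm at most. Against a cytoplasm of roughly 150 to 200 mOsm, that increases water entry by perhaps 10 to 20%, which contractile vacuoles may largely handle. The shock could therefore lie near the sensing threshold, where strain differences matter most. Calcium supply is less worrying, since 50 µM is still hundreds of times the resting cytosolic level.

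The conspicuous difference is that cw15 lacks a normal wall. A naked cell might seem more sensitive, but a 10% volume gain needs under 7% more surface, which rounding and membrane from the vacuoles could accommodate with little tension. In a walled cell, slight swelling can press the membrane against the wall and load the connections between them. The charged wall also changes its bound ions as ionic strength collapses. Either could trigger signalling that cw15 lacks, and the salt control tests neither.

The walled isolates therefore seem more likely than not to spike under this shock, at least in some cases, although the mechanism is uncertain. Hypo-osmotic shock should stay in the survey, with the negative conclusion restricted to cw15. The useful addition to the pilot is a walled wild-type strain, loaded the same way and given the identical exchange.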